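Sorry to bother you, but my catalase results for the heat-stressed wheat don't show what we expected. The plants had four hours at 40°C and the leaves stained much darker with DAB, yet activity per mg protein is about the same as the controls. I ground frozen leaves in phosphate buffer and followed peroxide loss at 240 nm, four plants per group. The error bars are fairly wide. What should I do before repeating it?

Your result may well be right. DAB reflects peroxide accumulation, which can rise because heat increases production while catalase stays level. Catalase is also sensitive to heat and light, so it often fails to rise at 40°C. However, four plants with wide error bars could hide a moderate change, so I'd check the assay on spare tissue first.

The likeliest source of scatter is the reading itself, since oxygen bubbles and cloudy extract both interfere at 240 nm. Use a quartz cuvette with 50 mM phosphate at pH 7.0 and fresh 10 to 15 mM peroxide, which should read about 0.4 to 0.65 before adding extract. Fit the first 30 to 60 seconds, and dilute if bubbles form. Check that half the extract gives half the rate and that a blank without peroxide stays flat.

Next comes extraction. Grind about 100 mg without letting it thaw, add 1 mL of cold buffer with 1 mM EDTA and 2% PVPP, spin at 12,000 g for 15 minutes at 4°C and assay within a few hours. Also recalculate your existing data per gram of tissue, because heat can lower soluble protein and mask a fall in activity. Use dry weight or leaf area if the plants wilted.

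To locate the noise, make three extracts from one batch of powder and read each three times. Disagreement between readings points to the assay, and disagreement between extracts points to preparation. If both are tight, the variation is among your plants.

For the repeat, use eight to ten plants per group and the same part of the same leaf. Sample at one and four hours and after a day's recovery, with time-matched controls, to catch an early or delayed response. Include a DAB control with 10 mM ascorbate, which should suppress the stain. If catalase is still flat, report that and measure ascorbate peroxidase, using a separate extract containing 1 to 5 mM ascorbate to keep it active.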